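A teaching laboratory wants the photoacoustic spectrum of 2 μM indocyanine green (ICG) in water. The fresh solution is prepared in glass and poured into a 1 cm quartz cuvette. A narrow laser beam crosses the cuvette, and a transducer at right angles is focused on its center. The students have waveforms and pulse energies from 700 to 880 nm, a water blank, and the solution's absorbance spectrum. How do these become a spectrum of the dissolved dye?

Begin with the source of the sound. A short pulse delivering fluence F to a liquid with absorption coefficient μ produces an initial pressure p = ΓημF. Here η is the fraction of absorbed energy released as heat, and Γ converts heat density to pressure.

The detector responds to every illuminated absorber in its sensitive region. Collecting the constants into k gives S(λ) = kF(λ)μ(λ) + W(λ), where W comes from any dye on the walls.

That last term matters when aqueous ICG sits in narrow PTFE tubing. The dye adsorbs and apparently aggregates, giving a ring-shaped image, more nearly equal bands and, on limited evidence, a redshift of around 20 nm. Energy normalization cannot remove that change, so one inspects the cross-section and scans copper and nickel sulfate alongside to distinguish container from instrument.

Here, however, the liquid never touches PTFE, and the signal comes from the middle of a wide quartz cell. The walls are 5 mm from the focus. We can drop W and use ordinary normalization without extra standards.

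For a fixed beam shape, fluence at the focus is proportional to pulse energy E times the transmission of the preceding 0.5 cm of solution. With A as the absorbance over 1 cm, substitution gives:

μ(λ) ∝ S(λ) / [E(λ) × 10^(−0.5A(λ))].

The procedure follows directly.

1. Divide each waveform by its pulse energy, and average the repeats at each wavelength.
2. Subtract the water blank, processed in the same way.
3. Read the amplitude at the arrival time corresponding to the focus.
4. Divide by 10^(−0.5A(λ)) to allow for light lost on the way in.
5. Scale the maximum to one and overlay the similarly scaled absorbance.

Expect a peak near 780 nm with a weaker shoulder at shorter wavelengths, and report the curve as that of dissolved ICG.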